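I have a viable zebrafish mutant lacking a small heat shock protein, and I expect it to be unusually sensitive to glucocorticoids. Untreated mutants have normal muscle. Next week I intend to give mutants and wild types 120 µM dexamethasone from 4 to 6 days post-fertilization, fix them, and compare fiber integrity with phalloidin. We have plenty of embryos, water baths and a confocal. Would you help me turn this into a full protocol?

The most important addition is an hour of free swimming at 39 °C just before fixation. Larvae taken straight from dexamethasone can look intact despite active atrophy genes, probably because they move too little to tear weakened fibers. Both genotypes could then score zero.

1. Run a pilot, since the evidence behind these conditions is limited. You want mild damage in treated wild types and nearly intact vehicle controls. Cut the heating time if larvae die or all groups are badly damaged. If nothing detaches, verify fbxo32 and trim63a induction in unheated siblings before making the challenge stronger.
2. Set up eight groups, covering both genotypes, drug or vehicle, and heat or no heat. Allow at least 20 larvae per group across three independent experiments.
3. Dose as planned. Avoid warming beforehand, as 2 hours at 37 °C can protect against later detachment.
4. At the end of dosing, hold the challenge groups at 39 °C for 1 hour without anesthetic. Put a thermometer in the medium, and keep volumes and timing equal. Leave the other groups at 28.5 °C.
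5. Observe swimming during that hour. A mutant that moves less could seem falsely resistant.
6. Record deaths, and only then add 0.2 mg/mL tricaine.
7. Transfer promptly to 4% paraformaldehyde for at least 18 hours at 4 °C, then stain with phalloidin.
8. With identities concealed, count detached fibers in each larva. They appear as curled stumps drawn back from somite boundaries, leaving gaps.
9. Sort larvae into classes of 0, 1–6, and 7 or more detachments. Apply a chi-square test, or an exact test when counts are sparse.

If heated mutants tear in vehicle too, they have some fragility independent of dexamethasone. Heat also stresses proteins directly, which matters especially for a chaperone mutant. Report susceptibility to detachment under heat challenge, and present swimming strain as an inferred explanation.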